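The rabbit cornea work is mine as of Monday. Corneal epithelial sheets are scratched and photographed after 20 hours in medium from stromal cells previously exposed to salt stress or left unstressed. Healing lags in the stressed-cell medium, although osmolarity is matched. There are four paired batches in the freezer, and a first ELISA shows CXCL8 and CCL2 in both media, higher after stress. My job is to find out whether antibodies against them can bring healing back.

Unstressed stromal cells release these chemokines too, so the epithelium may be using them. If movement peaks at a moderate level, a large antibody dose could jump right over that peak. I would see poor healing and wrongly drop both candidates. My target should be the unstressed level, and a supplier's potency figure won't locate it.

First I'll assay all four pairs and work out 1 − unstressed/stressed for each factor. A fivefold rise would mean blocking about four fifths. That is only an untested way to rank batches, so the dose must come from the scratches themselves.

The essential plate has 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL antibody in both media. I can slide that range to suit potency and load, but I mustn't space it more widely than twofold. I need a series for each antibody and another for the mixture, which could work at lower concentrations. Both media get isotype wells matched for total IgG, and serum wells will show that the sheets can heal.

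With percentage closure as my measure, rescue is (stressed with antibody − stressed with isotype)/(unstressed with isotype − stressed with isotype). If antibody merely drags the unstressed wells down to meet the others, I have restored nothing.

I'll select the lowest dose scoring close to 1 that doesn't slow the unstressed wells, then try it and its neighbors on the remaining batches. Any batch with different chemokine levels gets its own titration, as does any new readout.

Recovery that appears and then vanishes as the dose climbs, with slowed controls and an inert isotype, would point to removing too much. Slowed controls with no recovery would send me to lower and in-between doses before other suspects. If even full blockade spares the controls, I can simply saturate.

This idea rests on sparse trophoblast evidence and may not hold in cornea. I'll check by adding graded recombinant chemokines to unstressed medium and seeing whether stressed levels slow healing.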